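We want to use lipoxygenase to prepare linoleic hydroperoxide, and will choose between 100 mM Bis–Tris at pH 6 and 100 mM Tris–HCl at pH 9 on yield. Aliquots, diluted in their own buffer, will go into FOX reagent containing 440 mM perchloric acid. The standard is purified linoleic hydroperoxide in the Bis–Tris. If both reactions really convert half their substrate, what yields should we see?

Best answer: People usually worry that a surrogate standard responds differently from the product, but you are calibrating with the product itself.

A standard also has to match the liquid around the analyte, and yours does so for only one of the two contenders. When a medium affects colour development, equal amounts give unequal readings, and the better medium for detection passes for the better medium for production.

Your Bis–Tris reaction should read close to 50%. The Tris reaction will probably read high. Cumene hydroperoxide gives roughly 1.7 times as much signal in Tris at pH 9 as in Bis–Tris at pH 6, so if your product follows suit, you would see around 85%. That figure is only a guide, since the evidence is limited and doesn't cover linoleic hydroperoxide. Still, you could end up choosing Tris for an advantage it doesn't have.

The FOX response depends on the sample's buffer and pH even with the acid in large excess, and nobody has established why. Make a second dilution series of your purified product, with its own blank, in the same batch of 100 mM Tris that you use for the reaction. Run both series beside the samples, at 30 µL to 150 µL of reagent, and read at 570 nm after 15 minutes. Fit the linear regions separately, subtract no-enzyme controls, and calculate each yield from its own buffer's slope.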